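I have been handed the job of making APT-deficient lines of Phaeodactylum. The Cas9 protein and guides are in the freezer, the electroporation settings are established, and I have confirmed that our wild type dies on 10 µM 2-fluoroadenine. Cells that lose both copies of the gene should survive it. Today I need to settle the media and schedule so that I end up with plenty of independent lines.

My instinct is to pour agar with just the drug. The mutants can build purines from scratch, they will have no APT to use supplied adenine, and adenine makes wild-type cells sick. But following that instinct would lose me many clones. What counts is how well newly edited cells grow into colonies, and they do so considerably better with adenine present, while selection still holds. I can use that effect even though it remains unexplained.

So each litre of half-salinity L1 agar gets **5 mg adenine free base as well as 1.53 mg 2-fluoroadenine**.

I will allow roughly two drug-free days for the old enzyme to decline, plate everything at a few densities, and set aside at least two weeks before restreaking and genotyping both copies.

Support for the size of the effect is thin, so my first batch will be divided evenly between supplemented and unsupplemented selection plates. I will score each as colonies times the edited fraction, over cells plated. Both need clear guide-free controls, and my viability check belongs on plain agar.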